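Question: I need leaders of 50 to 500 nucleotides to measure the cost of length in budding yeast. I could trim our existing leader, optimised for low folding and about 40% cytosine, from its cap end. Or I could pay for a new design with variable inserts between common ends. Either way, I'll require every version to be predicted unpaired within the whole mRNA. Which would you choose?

Best answer: Most people would fear that trimming creates hairpins, but your whole-mRNA check addresses that.

What it misses is the price of removing structure. Pushing a sequence towards one goal biases its content, and any activity in that content scales with how much you include. With so much cytosine, your longer leaders are likely to collect C-rich motifs reported to inhibit yeast initiation. Their repression would probably pass for a cost of length, while the changing cap end could also shift recruitment. Together, these flaws may make a roughly twofold cost look several times larger, though the evidence is narrow.

Buy the new design, and ban the repressive motifs from the outset, since common ends alone won't stop them building up. Keep about 45 nucleotides at the cap identical, along with the start codon context. Before ordering, search every assembled leader, junctions included, for both the C-rich motifs and upstream start codons.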